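A loose cell perched on a sealed epithelial sheet meets an applied reporter first. I read that if it lights up, a flattened image records delivery to the sheet, although the sheet itself may have taken up nothing. It takes a side view to see this.

My other reading concerned simulated calcium at lipid membranes. Ions touching lipids and ions still wrapped in water can occupy the same depth, so depth profiles conceal how many are really bound. In both cases, sharing a location gets mistaken for a closer relationship.

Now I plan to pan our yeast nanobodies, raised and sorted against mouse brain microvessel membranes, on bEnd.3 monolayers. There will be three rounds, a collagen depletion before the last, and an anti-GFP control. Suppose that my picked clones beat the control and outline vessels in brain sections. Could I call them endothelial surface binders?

Both of my readouts only place a clone somewhere around endothelial cells. What else is there, like the perched cell or the unbound ion? Extracellular matrix is, deposited in the dish and wrapped around vessels as basement membrane. A matrix binder would pass both tests, and I would wrongly treat their agreement as confirmation.

So I couldn't make that claim. Membrane preparations can carry matrix, and the resulting library may contain more binders to it than to cells. Anti-GFP won't reveal them, and one late exposure to collagen would probably remove few. Unlike the microscopist, I can't simply rescore afterwards, because good clones may already have been crowded out.

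I'll decellularize bEnd.3 cultures without enzymes and subtract on that matrix for two hours at 4°C in every round, beginning with round one. I'll track cell recovery divided by matrix recovery until it is well above one, then test each picked clone on both substrates before staining sections.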